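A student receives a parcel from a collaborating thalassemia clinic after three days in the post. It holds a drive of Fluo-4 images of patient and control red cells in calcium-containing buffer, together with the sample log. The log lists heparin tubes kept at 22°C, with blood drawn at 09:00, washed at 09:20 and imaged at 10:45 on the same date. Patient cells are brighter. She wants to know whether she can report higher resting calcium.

1. Washing began twenty minutes after collection. Why does that matter?

   The cells had no time to starve. Only the images traveled.

2. When would warm heparin mislead her?

   Over one to three days, cells exhaust their fuel and become calcium-permeable, inflating the signal. Such journeys call for citrate-phosphate-dextrose-adenine tubes at 4°C.

3. How should she proceed?

   She should compare the groups normally and report the higher calcium signal in relative units, because fresh heparin blood is suitable. Handling effects vary between laboratories, so she should check stored against fresh blood before ever shipping any.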